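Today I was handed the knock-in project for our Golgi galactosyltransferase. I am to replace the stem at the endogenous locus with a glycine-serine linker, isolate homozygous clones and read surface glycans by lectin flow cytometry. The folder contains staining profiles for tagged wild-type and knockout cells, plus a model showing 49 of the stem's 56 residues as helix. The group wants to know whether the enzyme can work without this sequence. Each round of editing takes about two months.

Most people would start with one donor encoding 56 flexible residues. But what would I learn from knockout-like staining? I would have traded a helix at 1.5 Å per residue for a chain reaching up to 3.5 Å per residue, so excess length could explain the failure. Adding only a tiny linker wouldn't settle it, since that could be too short.

I need a middle length in the first round. Matching maximum reach gives (1.5 × 49 ÷ 3.5) + 7 = 28 residues. I'll order donors for 4, 28 and 56, with 28 as my favorite.

For several clones of each, I'll pair cytometry with organelle staining and lysate activity per enzyme, including cleaved forms likely to keep the catalytic domain whole. My answer comes from the best design. If it matches wild type, the sequence isn't needed for activity here. If none does, I'll try lengths near the best.

Support for halving is thin, and rescue may be weaker at endogenous expression. If protein levels are low, I'll check turnover with a cycloheximide chase.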